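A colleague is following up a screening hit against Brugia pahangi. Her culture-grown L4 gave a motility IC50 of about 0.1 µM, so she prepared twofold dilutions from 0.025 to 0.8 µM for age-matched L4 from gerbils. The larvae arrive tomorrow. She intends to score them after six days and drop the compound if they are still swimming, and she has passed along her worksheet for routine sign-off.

A verdict of "inactive" from this plate could discard a compound whose curve simply lies above 0.8 µM. In heartworm, cultured larvae remain mobile despite stunted growth, and their host-reared counterparts can tolerate roughly a hundredfold more drug. That evidence is slim and supplies no conversion factor for Brugia, so she should measure the difference.

She should remake the series at 0.1, 1, 3, 10, 30 and 100 µM, reaching three logs above her cultured value. Today she can check for precipitation in complete medium, omit insoluble doses and match her vehicle to the greatest solvent content. Cultured larvae should run in parallel, with lower doses added and with body length and moulting compared between sources.

She can then fit percentage immotile to bottom + (top − bottom) × C/(IC50 + C), with C as nominal concentration. If immobility never reaches half, the IC50 exceeds the highest usable dose. If it crosses half without levelling off, the value is approximate. Neither outcome alone shows that the compound would fail in gerbils.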